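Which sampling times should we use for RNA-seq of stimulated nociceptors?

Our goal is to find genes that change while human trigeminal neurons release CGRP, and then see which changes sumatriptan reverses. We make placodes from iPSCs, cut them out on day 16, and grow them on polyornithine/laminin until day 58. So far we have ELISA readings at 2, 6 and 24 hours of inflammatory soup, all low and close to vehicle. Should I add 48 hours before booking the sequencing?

Hold the booking, because you have probably made non-peptidergic neurons, and a later sample will not fix that. Placodes appear to need the flat cells around them to keep expressing CGRP. Cutting them out gives cleaner RNA, but from a different kind of nociceptor. Stain a spare well: RUNX1 and RET with no CGRP would point that way.

The change that matters is to stop cutting and move the whole population. At about day 15, treat the dish with Accutase, using the microscope to judge when gentle pipetting will give single cells. Take them up in medium with N2, B27 lacking vitamin A, BDNF at 20 ng/mL, ascorbic acid at 0.2 mM and forskolin at 2 µM. Put 200,000 cells/cm², flat cells included, onto plates precoated with Matrigel. That coating combined with forskolin should also reduce cell death. Let them develop to day 55 at the earliest.

Before making libraries, test sister wells. Look for CGRP in the large majority of neurons by co-staining with a neuronal marker, and for responses to 10 µM capsaicin in around half. Your existing 24-hour collection should give a soup-to-vehicle ratio of roughly three to five. A four-hour exposure to 80 mM KCl provides the positive control. Then make sure 10 µM sumatriptan lowers evoked release when given for an hour beforehand and alongside the soup. These checks matter because the procedure rests on little evidence and may behave differently in your line.

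Once it works, repeat your time course and choose sampling times from that. Keep forskolin identical in every arm, as it affects both secretion and transcription.

Your wells will contain several cell types, so bulk RNA changes cannot automatically be assigned to neurons. Consider single-cell methods or separating the neurons at harvest. Purifying during maturation, whether by sorting or antimitotics, risks losing the phenotype again.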